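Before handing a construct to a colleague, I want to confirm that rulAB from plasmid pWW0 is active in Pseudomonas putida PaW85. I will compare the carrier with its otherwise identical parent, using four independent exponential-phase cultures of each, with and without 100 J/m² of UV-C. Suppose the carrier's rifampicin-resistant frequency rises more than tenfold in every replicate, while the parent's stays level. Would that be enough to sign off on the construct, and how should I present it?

A hurried verdict of "inconclusive because the dose was high" would throw away a good answer. The trouble with 100 J/m² arises when a weak or absent response in P. putida or P. fluorescens is taken to mean that a strain cannot be induced. Such strains need another look at 5 J/m². Your question concerns the carrier, and on your supposition it responds strongly. A dose that understates mutagenesis does not undermine a clear positive.

Analyze the experiment in the ordinary way. For each culture, divide resistant colonies per milliliter by viable cells per milliliter after regrowth. Divide the irradiated frequency by its matching unirradiated frequency, and plot all four ratios for each strain. Since the strains differ only by the construct, you can attribute the difference between them to it.

Describe the parent as showing no increase at this dose, which is all that your comparison requires. With those results, report that pWW0 rulAB is active in PaW85 and hand over the construct without further irradiation experiments.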